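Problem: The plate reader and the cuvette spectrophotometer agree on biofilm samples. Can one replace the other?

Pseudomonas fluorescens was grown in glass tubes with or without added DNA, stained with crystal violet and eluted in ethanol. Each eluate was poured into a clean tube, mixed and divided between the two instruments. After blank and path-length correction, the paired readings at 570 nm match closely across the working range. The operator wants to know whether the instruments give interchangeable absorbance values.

Answer: An ordinary paired comparison will settle this, and the data in hand are sufficient to make it.

Matching crystal violet readings can mislead when they are used to compare the dye bound by differently treated biofilms. One biofilm may surrender a smaller share of its stain to ethanol, so that question calls for a second elution of the same vessels in 10% acetic acid. Here, however, both members of each pair came from one mixed eluate. Whatever stayed on the glass is equally absent from both, and it cannot create or hide a disagreement between instruments. No further extraction is needed.

Subtract the cuvette value from the corrected plate value for each sample. Plot these differences against the pair means, and look for an offset or a trend. If the scatter is even and roughly normal, calculate the limits of agreement as the mean difference plus or minus 1.96 standard deviations of the differences. If those limits fall within your tolerance, use either instrument over the range tested.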